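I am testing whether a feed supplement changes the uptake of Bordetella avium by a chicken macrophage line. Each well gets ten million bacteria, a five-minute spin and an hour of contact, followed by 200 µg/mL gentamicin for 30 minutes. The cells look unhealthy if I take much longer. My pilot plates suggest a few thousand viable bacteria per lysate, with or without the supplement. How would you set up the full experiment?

Most people would keep that dose and add replicates, but replication cannot remove surviving external bacteria, which could dominate counts this small. First incubate ten million bacteria in macrophage-free medium, with and without supplement, at 0.25, 0.5, 1 and 2 mg/mL gentamicin. After 30 minutes, rinse and plate each sample completely. Adopt the lowest concentration that consistently leaves blank plates. The related B. bronchiseptica can require about 1 mg/mL, which is only a guide for your species. Finally, infect without spinning, because damaged macrophages let the drug kill the bacteria they contain.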